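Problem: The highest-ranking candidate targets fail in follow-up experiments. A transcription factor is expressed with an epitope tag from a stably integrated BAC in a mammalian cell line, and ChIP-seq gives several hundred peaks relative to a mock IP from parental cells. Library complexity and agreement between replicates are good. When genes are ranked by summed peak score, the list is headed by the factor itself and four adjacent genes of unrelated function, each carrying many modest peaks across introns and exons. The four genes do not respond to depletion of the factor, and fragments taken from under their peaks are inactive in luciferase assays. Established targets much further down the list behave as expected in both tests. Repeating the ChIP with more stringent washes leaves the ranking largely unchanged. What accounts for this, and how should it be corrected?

The likeliest cause is a copy number artefact. The BAC carries the factor's gene and its neighbours, often in multiple copies, and their background reads map to the native locus. The parental mock lacks those copies, so the excess looks like binding in every replicate, regardless of washing. Summing scores then rewards the many modest peaks.

Confirm this by checking that the peaks end at the BAC boundaries and comparing genomic copy number in tagged and parental cells by qPCR.

Mask the whole BAC interval, since even matched input may leave false peaks there. Call peaks again against input from the tagged line if available, keeping the mock as an additional filter. Restore a masked peak only with independent support, such as a strong motif that is rare in the interval, at a distinct summit enriched over neighbouring BAC sequence. Then rank genes by their strongest reproducible peak, and report what was masked and restored. Any claim of autoregulation needs the same support, ideally confirmed with an endogenous tag.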